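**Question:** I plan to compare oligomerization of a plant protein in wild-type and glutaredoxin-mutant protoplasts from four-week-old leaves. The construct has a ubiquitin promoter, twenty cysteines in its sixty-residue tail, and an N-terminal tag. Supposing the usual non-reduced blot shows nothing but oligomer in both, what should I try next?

**Best answer:** Both samples would be passing a test that may be very easy to pass, and such tests lump partial activity together with full activity. In worms, some mutants' nuclear lining washes out normally in detergent despite failing to redistribute, possibly because residual phosphorylation is enough for extraction.

Your equivalent is probably the lone disulfide that holds a subunit in an oligomer. Extra bonds in the mutant would be invisible, making the glutaredoxin seem irrelevant.

Try partial reduction, which can separate samples that look identical without reductant. Split N-ethylmaleimide-blocked lysates across, say, 0, 1, 4, 10 and 30% β-mercaptoethanol, all heated at 98°C for ten minutes. With this tail, "fully reducing" 4% may be only intermediate. Compare the genotypes wherever wild type shows monomer alongside oligomer.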